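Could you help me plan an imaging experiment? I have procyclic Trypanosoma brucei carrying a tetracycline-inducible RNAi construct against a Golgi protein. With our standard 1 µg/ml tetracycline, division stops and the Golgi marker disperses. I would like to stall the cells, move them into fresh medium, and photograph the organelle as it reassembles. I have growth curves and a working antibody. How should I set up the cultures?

Most people would induce as usual and wash, but carryover from excess inducer could keep the knockdown going. Use doxycycline at the lowest fully arresting dose. Try 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml, and keep the lowest that matches your standard induction in every repeat. In bloodstream forms, about 0.3 ng/ml can arrest cells yet wash out well enough for recovery. Tetracycline needs around 2 ng/ml and may be less consistent, though that evidence is thin. Procyclics may differ, so extend the series if necessary and confirm that target mRNA returns after washing.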